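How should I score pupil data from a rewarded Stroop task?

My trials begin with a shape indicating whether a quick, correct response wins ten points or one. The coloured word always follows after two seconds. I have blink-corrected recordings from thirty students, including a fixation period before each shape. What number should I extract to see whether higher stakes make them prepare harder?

Fit a straight line to pupil size against time, from about 700 ms before the word to 300 ms after it (200 ms if it could provoke a light reflex). Do this for each student's average at each stake, then compare slopes within students. Steeper dilation suggests greater preparation.

Effort appears to arrive just in time, and the pupil trails behind, so mean size relative to the opening fixation can look identical even when slopes clearly differ. These endpoints are only lightly tested, so confirm that nearby ones give the same direction.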